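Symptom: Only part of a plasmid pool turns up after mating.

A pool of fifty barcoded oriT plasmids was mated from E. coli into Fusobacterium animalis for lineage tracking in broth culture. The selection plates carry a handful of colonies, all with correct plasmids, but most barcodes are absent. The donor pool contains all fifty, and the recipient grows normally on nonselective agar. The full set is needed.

Transfer is normally rare, at 10^-8 to 10^-7 per untreated recipient. Incubate the recipient alone in 12% (vol/vol) ethanol for 15 minutes, and wash before mixing. This may give about fourfold more transfer, whereas heating to 42°C probably will not help. Evidence is limited, so check total colonies against untreated portions.

Also use more cells. Recovering k equally abundant plasmids with 95% probability requires about k × ln(20k) independent transconjugants. Fifty barcodes need roughly 350, which corresponds to 3.5 to 35 billion untreated recipients.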